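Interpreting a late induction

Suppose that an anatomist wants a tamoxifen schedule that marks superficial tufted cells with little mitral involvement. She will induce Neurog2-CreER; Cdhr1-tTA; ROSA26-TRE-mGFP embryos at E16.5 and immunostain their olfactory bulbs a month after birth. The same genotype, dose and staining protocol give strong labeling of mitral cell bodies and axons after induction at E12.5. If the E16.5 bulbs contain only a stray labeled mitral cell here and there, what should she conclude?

She should conclude that this timing largely spares mitral cells. Missing label is informative whenever the cells would have been plainly visible had they been tagged.

That condition fails when a reporter displays a cell type poorly. Mitral cells carrying TRE-tdTomato-sypGFP, for instance, remain faint even when the drivers capture them, and brightly labeled neighbors give no warning. A claim of sparing made with that line would require a matched induction with a better mitral reporter.

Here, the strong labeling after E12.5 induction establishes that this combination of drivers, reporter and antibody reveals mitral cells. Only the day of injection differs, so the drop in labeling can be attributed to timing.

The usual analysis is sufficient. She should sample equivalent levels of each bulb, keep the microscope settings constant, and count labeled cells in the mitral layer for each animal. An E12.5 section belongs in the figure for comparison. She can then adopt E16.5 for her tufted cell work without breeding in another reporter.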